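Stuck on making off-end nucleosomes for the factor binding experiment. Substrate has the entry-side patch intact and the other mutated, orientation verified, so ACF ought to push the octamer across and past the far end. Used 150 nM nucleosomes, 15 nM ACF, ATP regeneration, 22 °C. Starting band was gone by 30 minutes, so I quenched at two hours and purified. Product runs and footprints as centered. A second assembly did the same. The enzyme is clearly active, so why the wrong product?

My best bet is that you purified an intermediate. Losing the starting band only shows that the octamer has left the first end. ACF works as a dimer, so at most one in twenty of your nucleosomes carries a pair at once, and it slows as the linker it is moving into shortens. At 22 °C, getting from the center to the far end can then take overnight to days, though human ACF or a more active prep may be faster.

I'd consider these causes, in order:

1. The reaction was incomplete. Use excess ACF, say 100 nM on 40 nM nucleosomes, or incubate much longer. Work at 30 °C with 2 mM ATP, regeneration and a few mM free magnesium. Add fresh enzyme and ATP if movement stalls, since activity can fade.

2. The mutation is too mild to override ACF's linker sensing. If the mutant face still supports enough reverse sliding, the steady state can lie near the center. Use a stronger patch mutant, such as H2A E61A/E64A/D90A/E92A, or switch to SNF2h alone at about 0.5 to 1 µM, which tolerates shorter linkers.

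3. The octamer went off the end and slid back. Off-end particles have lost DNA contacts and may relax or fall apart during a long incubation or workup. Quench at peak yield with EDTA in excess over magnesium plus competitor DNA, purify cold and use them promptly.

One small pilot should separate these. Run your current and excess-ACF conditions, sampling at 0, 0.25, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours, with a no-ATP control throughout. Load the quenched samples directly beside your purified product and a remodeled wild-type control. A centered band that gives way to a faster one means you stopped too early. One that persists for days at high enzyme points to the second cause, while a faster product that disappears later or on purification points to the third.

Off-end nucleosomes can run close to the starting material, so success may look like the starting band returning. Footprint that band before scaling up.

If remodeling remains inefficient, try assembling directly on a 601 truncated on one side, which mimics the off-end particle and avoids remodeler carryover into your binding assay.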